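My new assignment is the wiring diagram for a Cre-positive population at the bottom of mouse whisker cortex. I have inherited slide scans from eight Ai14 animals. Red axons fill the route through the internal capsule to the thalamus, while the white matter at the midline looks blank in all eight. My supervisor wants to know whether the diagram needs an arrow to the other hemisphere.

These pictures arise from a modest amount of fluorescent protein in each axon. Packed together, axons glow, but spread apart they can sink into background. So my bright internal capsule cannot vouch for the blank midline, and eight animals share one blind spot. Both cortices are red, too, which would camouflage anything arriving from across the brain.

What I need is intense labeling from a single side. I'll put 200 nL of AAV2-CAG-Flex-ArchT-GFP into one hemisphere as a starting dose and perfuse three to four weeks later. I'll cover several areas and include large injections, because a small negative one would settle little.

Then I'll go section by section through the mirror-image cortex and the callosum. Green branches over there count even if I never catch the crossing, provided the green somata are all red, in the right layer and on the injected side.

There is too little evidence to predict whether this line hides a pathway. My arrow gets a question mark until I have looked.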